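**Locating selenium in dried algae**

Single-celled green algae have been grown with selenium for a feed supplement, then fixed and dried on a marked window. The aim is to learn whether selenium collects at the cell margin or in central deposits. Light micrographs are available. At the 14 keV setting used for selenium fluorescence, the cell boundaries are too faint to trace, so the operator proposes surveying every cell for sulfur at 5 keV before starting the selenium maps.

**Risk:** The survey may alter the algae. Fixed, dried cells can get smaller during 5 keV mapping, plausibly through radiation damage. Marginal selenium measured later would plot within the old boundary and could be mistaken for an internal store. Matching the window marks removes drift only.

**Remedy:** Find the cells optically and acquire every selenium map before any sulfur map. Tune the beam on expendable algae. Run the 5 keV pass last, exposing just long enough to trace the boundary. Retain full spectra, fit them, and align on the marks.

**Verification:** Reports from different facilities conflict, and algae may behave differently from other cells. Compare your existing micrographs with fresh ones, and look for warping in the slow raster direction. Check the sulfur boundary against any usable zinc signal at 14 keV. A gap wider than about one beam width calls for less dose or a boundary traced from the initial micrograph.

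**If the survey has already been run:** Treat overlays from cells that changed size as unreliable, and repeat on unexposed cells.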